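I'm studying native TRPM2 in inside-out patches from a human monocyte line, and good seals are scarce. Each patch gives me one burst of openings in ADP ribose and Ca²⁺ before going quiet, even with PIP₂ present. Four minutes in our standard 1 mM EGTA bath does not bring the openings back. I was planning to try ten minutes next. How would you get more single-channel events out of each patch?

I would lower Ca²⁺ further before waiting longer. Your bath retains about 1 nM, apparently enough to lock human TRPM2 in its inactivated state. Between bursts, perfuse 10 mM CDTA, a stronger chelator, in 140 mM Na-gluconate and 10 mM PIPES at pH 7.1 to reach low picomolar levels. Keep PIP₂, but exclude Mg²⁺, which ties up CDTA, and ADP ribose, which slows recovery. Evidence is limited, so check against an equally long EGTA wash on the same patch. Expect only some channels back, and analyze them separately because they inactivate faster.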